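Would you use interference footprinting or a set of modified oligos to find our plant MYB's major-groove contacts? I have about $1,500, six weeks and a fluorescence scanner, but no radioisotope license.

I'd use modified oligos, read out by competition gel shifts on your scanner. MYB sites are short enough for a focused panel, and each analog tests a particular group without your having to establish cleavage chemistry and sequencing gels in six weeks.

Buy one Cy5-labeled duplex of about 20 to 24 bp, or use whichever dye your scanner reads best, and keep all the variants unlabeled. Spend the first two weeks measuring the parent Kd and testing ordinary base-pair swaps across the core, for roughly $400 including the probe. Then put about $800 into analogs at the sensitive positions, holding the rest for reorders. Deoxyuridine tests the thymine methyl and is cheap. 7-Deazaguanine and 7-deazaadenine test purine N7, but you may only afford three or four, so get prices and lead times now. 5-Methylcytosine tests whether added bulk in the major groove is tolerated. Each modified strand can be annealed to the same ordinary complement.

Start with 1 to 2 nM probe and enough protein to shift about half, in 20 mM Tris pH 7.5, 100 mM KCl, 5% glycerol, 0.1 mg/mL BSA and 1 to 5 mM fresh DTT. The DTT matters because many plant R2R3 MYBs lose binding when their cysteines oxidize. Mix the probe with a threefold competitor series before adding protein, incubate for 30 minutes, and run a cold 6% native gel in 0.5× TBE. Leave tracking dye out of the samples, since it can show up in the scan. Compare IC50 values with parent and scrambled competitors in triplicate. A threefold loss is good support for a contact, although analogs can also alter DNA shape.

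If deoxyuridine changes little at a sensitive thymine, treat that contact as unresolved, since the complex may rearrange to offset the missing methyl. Use some of your reserve to compare C:G with 5-methyl-C:G there, which needs a complement carrying G. Rescue by methylation supports methyl recognition, but the test is inconclusive if both compete like scrambled DNA.

Interference would be my choice if you haven't located the site within a longer fragment, or a neighbor already runs the chemistry. It works with fluorescent end labels and surveys every guanine N7 at once, but dimethyl sulfate is highly toxic, misses thymine methyls, and requires a dye that survives the cleavage step.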